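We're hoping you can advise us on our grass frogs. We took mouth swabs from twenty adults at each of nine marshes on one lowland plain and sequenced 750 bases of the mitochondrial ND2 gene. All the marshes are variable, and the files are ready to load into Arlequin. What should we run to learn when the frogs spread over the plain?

Fit the spatial expansion model marsh by marsh, and view each fit against the observed mismatch distribution, the histogram of pairwise differences. Passing the test is insufficient. With two humps beyond zero, τ usually settles on the bigger, so marshes colonised together can appear severalfold different in age.

Next, graph all marshes together. Should two humps show there and within several marshes, simulate both a single spread and successive spreads, and see which reproduces your curves and their variation. Date supported humps separately and tentatively. Rely on τ only when one hump consistently fits.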